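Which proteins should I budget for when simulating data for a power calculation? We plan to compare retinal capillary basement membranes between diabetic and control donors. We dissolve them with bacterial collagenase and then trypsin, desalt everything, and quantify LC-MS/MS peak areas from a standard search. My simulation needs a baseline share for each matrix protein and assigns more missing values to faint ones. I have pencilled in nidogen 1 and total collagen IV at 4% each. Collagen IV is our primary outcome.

Include laminins, perlecan and tubulointerstitial nephritis antigen too, but first raise collagen IV about fourfold. Try baselines from an eighth to a fifth of matrix area, with α1 roughly double α2. Although tryptic searches miss collagenase-cut helices, collagen IV stays prominent when everything is retained, probably through its resistant NC1 domains. Your baseline could exaggerate missingness and distort the donor count.

These expectations have limited support, so run a pilot. Compute 100 × collagen IV area / total matrix area, check the chain ratio, and use the between-donor variance in your simulation.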